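**Feeding retinal before induction is not enough**

Worms raised on all-trans-retinal but taken off it at induction, or 3 hours later, show no light-induced paralysis over the next two days. Kept on retinal, about 90% stop moving under green light by 12 hours. Relying on earlier feeding costs you the whole response, and a real effect can be mistaken for a negative result.

This happens with the heat-shock-induced silencer Arch in *C. elegans*. Watch for it whenever an induced protein needs a supplied cofactor and your protocol moves animals to unsupplemented food around induction.

**Arch needs retinal after it is made**

Without retinal, GFP-tagged Arch is expressed but gives no paralysis, so fluorescence does not show that it works. Supplying retinal afterwards is enough to activate it.

Even with continuous retinal, the response develops slowly. It is absent at 3 hours, when GFP is already visible, reaches about half the worms at 9 hours, and levels off at 12 hours. It fades over the second and third days.

Late withdrawal is tolerated: worms taken off retinal 24 hours after induction still respond a day later. The likely explanation is that free retinal runs out within about 6 hours, so early withdrawal leaves new Arch without it, whereas retinal already bound to Arch stays there. Alternatively, the extra day of feeding could build stores that sustain the response.

**Keep feeding through the day after heat shock**

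- Recover worms on retinal plates and test 12–24 hours after induction. Seeding plates with bacteria containing 500 µM retinal is a workable dose.
- If you need retinal-free plates, delay the transfer until 24 hours after induction and test within a day.
- If worms were raised and induced without retinal, supply it at 24 hours and wait at least 3 hours. This makes over 80% respond.

**Other lines, opsins and schedules**

The slow onset holds across heat-shock Arch lines, with or without GFP. The withdrawal and late-feeding times are established for one tagged line under one set of conditions, so check them for other lines, opsins, promoters, stages or doses, and before withdrawing between 3 and 24 hours.

Split one induced batch into continuous retinal, no retinal and your planned schedule, with about 15 animals each, and score them at your intended assay time, at least 12 hours after induction for Arch. If your schedule gives a weaker response than continuous feeding, first try feeding retinal for 3 hours and retesting.

Outside the established conditions, keep animals on retinal until the assay unless your schedule matches continuous feeding in that comparison.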